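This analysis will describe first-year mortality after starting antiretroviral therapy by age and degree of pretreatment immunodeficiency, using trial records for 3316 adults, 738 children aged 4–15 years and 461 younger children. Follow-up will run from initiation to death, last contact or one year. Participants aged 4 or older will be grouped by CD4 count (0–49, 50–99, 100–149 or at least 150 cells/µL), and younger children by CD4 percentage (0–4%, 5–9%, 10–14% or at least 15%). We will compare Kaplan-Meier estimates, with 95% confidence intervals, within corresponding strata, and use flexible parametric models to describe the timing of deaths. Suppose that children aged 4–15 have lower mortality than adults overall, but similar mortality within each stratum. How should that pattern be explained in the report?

A given CD4 count does not mean the same thing at every age, because healthy young children have much higher counts than adults. This could spoil a comparison within strata if the same count represented very different degrees of immunodeficiency. However, the difference is greatest in infancy and has narrowed considerably by age four or five, and we will classify younger children separately by percentage. Counts are therefore a reasonable common scale for children aged 4–15 and adults.

Overall mortality in each age group is an average of its stratum-specific risks, weighted by the proportion starting treatment in each stratum. If those risks are similar and rise as CD4 falls, lower overall mortality in children means that a smaller share of them started at very low counts. We will show this by presenting the CD4 distributions beside the Kaplan-Meier estimates and applying the children's stratum-specific risks to the adult distribution, which should bring their overall mortality close to the adult figure. Confidence intervals will indicate how large a remaining age difference is compatible with the data, and the parametric models will show when the deaths occurred.

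The report should explain that children aged 4–15 had lower overall mortality because they began treatment with less advanced immunodeficiency. At comparable CD4 counts, their first-year risk resembled that of adults, which supports diagnosis and treatment before severe CD4 depletion in both groups.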